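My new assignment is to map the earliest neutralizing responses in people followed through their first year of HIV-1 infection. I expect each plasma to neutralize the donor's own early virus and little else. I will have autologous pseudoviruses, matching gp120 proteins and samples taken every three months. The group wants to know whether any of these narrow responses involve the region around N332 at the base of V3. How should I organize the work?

The easy route would be to adsorb with each donor's gp120 and drop N332 whenever the titer hardly moves. I don't want to rely on that. Among broad plasmas, some N332-dependent ones keep most of their activity after the gp120 binders are gone. Findings are mixed between labs even there, and early, narrow responses may behave differently, so I need my own check.

First, I'll confirm which supersite glycans each donor's Env carries and request matched single and double knockouts for the single-round assay.

Second, and most important, I'll titrate every neutralizing sample on those viruses beside the wild type, whatever the beads do. I'll look for a repeatable ID50 drop of more than 2-fold.

Third, I need to size the claim properly. For broad plasma, one accepted way to make the call is to see that drop in more than three backgrounds. A strain-specific plasma cannot meet that rule, since there is no titer to lose on viruses it doesn't neutralize. I'll use whichever sensitive viruses exist and describe glycan dependence for those alone. Pinning down the epitope would take an isolated antibody.

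Fourth, I'll adsorb with gp120 and control beads and confirm clearance by ELISA. If a knockout-sensitive sample depletes weakly, I'll run both portions on the wild type and the knockout in one assay. A remaining drop of over 2-fold would mean that adsorption missed N332-dependent activity. A lower wild-type titer with no knockout effect left would mean that gp120 took that activity out, and that the remainder belongs elsewhere.

Fifth, I'll examine other targets in parallel, including the variable loops, apex, gp120-gp41 interface and membrane-proximal region, and leave room in the table for unmapped samples.

I'll put in the request for the autologous knockouts now and budget plasma to test them at every visit with measurable neutralization.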